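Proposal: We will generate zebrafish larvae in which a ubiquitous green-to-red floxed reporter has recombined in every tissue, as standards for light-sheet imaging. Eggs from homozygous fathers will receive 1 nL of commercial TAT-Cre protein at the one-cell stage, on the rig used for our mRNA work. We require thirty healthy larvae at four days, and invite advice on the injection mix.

Review: The embryo will receive a finished enzyme, in a laboratory accustomed to supplying instructions for one. A message yields many protein molecules, whereas delivered protein can only dwindle, which is probably why quantities transfer badly between the two. A customary 50–100 pg of TAT-Cre would leave your larvae green, and you might blame the supplier.

Please specify 1 ng per embryo. Check the lot's mass concentration, dilute it to 1 µg/µL in ultrapure water on ice that morning, and inject into the cell. If unsure, lean towards 2 ng, since 0.5 ng gives mostly mosaics, while heavy losses are expected at 10 ng. About two thirds of carriers should be healthy and fully converted, so inject sixty, and accept only evenly red larvae with no green.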